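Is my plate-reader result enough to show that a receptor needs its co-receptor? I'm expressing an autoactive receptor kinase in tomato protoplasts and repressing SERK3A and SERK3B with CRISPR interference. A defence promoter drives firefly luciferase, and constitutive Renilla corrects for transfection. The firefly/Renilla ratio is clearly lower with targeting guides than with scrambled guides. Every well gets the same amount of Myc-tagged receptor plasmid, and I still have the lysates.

Calling this a signalling requirement now could mistake missing receptor for inactive receptor. Neither equal DNA nor Renilla tells you how much receptor protein accumulated. In Nicotiana benthamiana, SERK3 knockdown lowers SOBIR1 protein, even though a kinase-inactivating mutation in SOBIR1 raises it. Repression by CRISPR could do likewise, although it is unclear how widely this applies.

Blot your lysates for Myc, immunoprecipitating from equal total protein if the band is faint. Steady or increased receptor removes this worry. Decreased receptor means your reporter cannot distinguish the explanations.

To separate them, omit the guides and co-transfect empty vector, wild-type BAK1, or untagged dominant-negative BAK1 (D416N and C408Y, separately). Titrate the DNA until receptor protein is comparable, then read the reporter again. From scaled-up transfections, isolate the receptor and stain one gel sequentially with Pro-Q Diamond and Sypro Ruby. Express its Pro-Q/Sypro ratio as a percentage of the empty-vector value, including kinase-dead receptor for background.

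Your claim gains support if the variants reduce both reporter output and phosphorylation per receptor relative to wild-type BAK1.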